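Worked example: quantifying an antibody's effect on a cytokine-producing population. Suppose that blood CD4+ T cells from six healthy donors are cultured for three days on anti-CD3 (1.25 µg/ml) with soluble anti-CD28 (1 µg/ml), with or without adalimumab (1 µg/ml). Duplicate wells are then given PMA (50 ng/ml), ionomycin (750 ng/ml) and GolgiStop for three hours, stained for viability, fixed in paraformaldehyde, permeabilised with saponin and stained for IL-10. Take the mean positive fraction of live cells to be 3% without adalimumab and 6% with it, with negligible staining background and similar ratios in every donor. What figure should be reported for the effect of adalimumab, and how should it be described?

It helps to follow the IL-10 from the culture to the cytometer. Whatever the cells secreted over three days has left them and contributes essentially nothing to your stain. What carries forward is each cell's readiness to make more, which PMA and ionomycin then draw out.

Could that restimulation create the difference? It certainly raises production, but both arms receive the same stimulus, and three hours leaves little time for differentiation and essentially none for selective outgrowth. For one arm to give twice as many positives, the cells must already have differed because of adalimumab. Restimulation therefore defines what you are measuring, namely the capacity to produce IL-10, without undermining the comparison.

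The newly made protein is then held in the secretory pathway by monensin, fixed in place and reached through saponin-permeabilised membranes. Some escapes, and weak or slow producers remain below the gate, so the absolute percentages depend on the protocol. Those losses apply to both arms, and nothing here suggests the twofold difference in retention or detection needed to explain your result. Negligible background also means that subtraction would barely alter the ratio.

Finally, dead cells drop out and the live cells become your denominator. Adalimumab could change survival or proliferation, but to double the fraction merely by removing negative cells, it would have to eliminate about half of them. That is unlikely for TNF blockade over three days, although you would need cell counts to claim a change in absolute numbers.

Report a twofold increase, from 3% to 6%, or 3 percentage points, using the geometric mean of the six paired donor ratios and its confidence interval after averaging duplicates. You could write: "Adalimumab approximately doubled the frequency of IL-10-positive cells among live CD4+ T cells after three days of anti-CD3/CD28 stimulation, measured following three hours of PMA/ionomycin restimulation."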